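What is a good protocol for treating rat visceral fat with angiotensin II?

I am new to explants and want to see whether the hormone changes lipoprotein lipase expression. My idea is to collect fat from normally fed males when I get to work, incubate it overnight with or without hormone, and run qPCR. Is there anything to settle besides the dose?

Find out when your animal room lights come on, and dissect about six hours later, assuming a 12-hour light period. That choice can decide whether you see anything.

Perirenal fat tends to ignore the hormone's inhibitory signal if collected at lights-on or halfway through the night, however well the rats have eaten. By the middle of their day it responds, and it also does at lights-off. This appears to follow the supply of phospholipase C β4, which passes the signal along. Arriving at work probably puts you in an untested gap near the unresponsive end.

Leave food even in the transport cage, because fasting depletes the same protein. Keep depots apart, and treat matched pieces from each rat with vehicle or 1 µM angiotensin II for 12-24 hours. That is a reference dose far above blood levels. Freeze a spare piece at dissection so you can check the protein if nothing happens.

Support for the timing is slim, so run a pilot at zero and six hours after lights-on and directly compare the treated-minus-vehicle ΔCt values.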